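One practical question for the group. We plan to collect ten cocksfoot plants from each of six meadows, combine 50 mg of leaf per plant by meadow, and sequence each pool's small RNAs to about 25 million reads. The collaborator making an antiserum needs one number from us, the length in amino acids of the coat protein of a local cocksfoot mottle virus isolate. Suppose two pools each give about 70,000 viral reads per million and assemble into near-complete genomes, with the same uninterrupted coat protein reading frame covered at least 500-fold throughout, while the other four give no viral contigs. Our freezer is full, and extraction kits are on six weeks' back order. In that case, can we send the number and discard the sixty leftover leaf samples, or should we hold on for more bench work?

Your number depends on the start and stop of one reading frame being right, so what matters is whether anything left in those leaves is likely to move either. At 70,000 per million, each positive pool gives about 1.75 million viral reads. Small RNA coverage can be patchy, but you have at least 500-fold throughout this frame. The missing parts of the near-complete genomes therefore lie elsewhere and don't affect the count.

Pooling could blend variants from several plants into a consensus that no single virus carries. That would matter if you were reporting an exact haplotype, but substitutions ordinarily leave the length unchanged. An assembly error that introduced an indel or a false stop would matter more, and the cheapest test for it is a separate assembly from different material. You already have that, with two meadows giving the same uninterrupted frame. Carryover between libraries is a poor explanation for two equally abundant positives alongside four pools without viral contigs. Those four say something about where the virus was detected, but nothing against the sequence you recovered.

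Could the frame be correct and still give the wrong protein? This virus does use ribosomal frameshifting, but for its replication polyprotein. The coat protein is translated from its own reading frame on a subgenomic RNA, so counting codons is the standard way to obtain its length. Extracting individual leaves for RT-PCR and Sanger sequencing would only reread the same codons six weeks later. The leaves could identify infected plants or provide inoculum, but your collaborator has asked for neither.

With those results, I'm confident that more bench work would not change the answer. Send the length as the number of amino acids encoded by the coat protein reading frame, and discard the sixty leaf samples.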